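Dear student,

When membrane bulges on antibiotic-treated bacteria last longer in a perfused solution than on still agarose, it is easy to credit the solution. But flow itself detaches some bulges, which stop swelling and linger, probably causing part of the delay. More generally, liquid handling can break a weak connection, so that we misread a change of attachment as a change of behaviour.

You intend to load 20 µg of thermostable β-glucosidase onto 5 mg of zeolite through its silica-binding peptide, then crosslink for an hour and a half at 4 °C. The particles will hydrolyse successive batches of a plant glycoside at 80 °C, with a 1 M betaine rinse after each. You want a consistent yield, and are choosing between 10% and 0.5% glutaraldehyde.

Your plan also sends liquid past something held reversibly. The enzyme is your bulge, the peptide its connection, and betaine the disturbance. The error runs the other way, though. A detached bulge can stay in view and seem durable, whereas detached enzyme goes down the sink and seems dead. With 0.5%, you would see yields drop and might blame the heat. A matched control can expose detachment, but you also need to prevent it, by linking the proteins together.

Take the 10%. It sounds harsh, but in a short, cold treatment the greater danger is leaving enzyme removable, and 0.5% leaves roughly half as much bound activity after elution. Mix 40 µL of 25% stock with 60 µL of pH 6 phosphate, rotate the pellet in it as planned, and wash three times. Expect clumps. Since buffer washes can't reveal poor crosslinking, test an aliquot with three five-minute betaine rinses. You should find no activity in them, and plenty in those from an uncrosslinked control.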